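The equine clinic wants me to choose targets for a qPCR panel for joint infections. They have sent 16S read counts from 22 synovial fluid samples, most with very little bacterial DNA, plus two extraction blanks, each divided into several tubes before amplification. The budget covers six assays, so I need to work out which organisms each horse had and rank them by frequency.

Blank subtraction could have me designing assays for reagent DNA. Trace contaminants, at a copy or less per PCR, land in tubes randomly and often miss the blanks.

First I'll check that the blank replicates share a dominant contaminant. If so, its abundance in each horse's own sample sets my bar. Taxa above it count, and those under a fifth of it don't. Anything between is only likely, and only if no blank contains it. Low-load fluids without that benchmark need replicate PCRs, keeping reproducible taxa the controls can't explain. Then I can rank targets.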